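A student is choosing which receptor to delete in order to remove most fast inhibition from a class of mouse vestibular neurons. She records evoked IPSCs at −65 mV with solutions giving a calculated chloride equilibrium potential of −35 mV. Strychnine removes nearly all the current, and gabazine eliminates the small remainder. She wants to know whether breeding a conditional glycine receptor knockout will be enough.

**Do these recordings justify her choice?**

Not yet. GABA-A and glycine currents can reverse 10–15 mV apart, up to about 30 mV below calculated ECl. At −65 mV, considerable GABA-A conductance could be almost invisible.

**What should she measure before breeding?**

She needs each cell's current-voltage curves for GABA-A (in strychnine) and glycine (control minus strychnine). Their slopes at one corrected voltage give the share she would leave untargeted: g_GABA/(g_GABA + g_gly).

**Must her reversals differ?**

No. Findings vary between laboratories, so she should check both zero crossings.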